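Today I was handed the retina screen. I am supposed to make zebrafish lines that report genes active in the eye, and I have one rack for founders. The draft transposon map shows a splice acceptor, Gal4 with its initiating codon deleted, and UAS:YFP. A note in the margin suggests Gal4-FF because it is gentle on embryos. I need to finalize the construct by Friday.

With that codon gone, I only get Gal4 fused to a trapped protein, at its native abundance. An attenuated activator could leave my whole rack without one detectable line. Gentleness buys little, since Gal4-VP16 fusions haven't shown obvious toxicity, so I'll specify Gal4-VP16. That advice rests on just one backbone, and I can check it cheaply. Before raising anything, I'll inject both variants at 25 pg, with and without 25 pg of transposase mRNA, and compare three-day embryos at matched exposure. If Gal4-FF looks fainter, it stays in the freezer.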